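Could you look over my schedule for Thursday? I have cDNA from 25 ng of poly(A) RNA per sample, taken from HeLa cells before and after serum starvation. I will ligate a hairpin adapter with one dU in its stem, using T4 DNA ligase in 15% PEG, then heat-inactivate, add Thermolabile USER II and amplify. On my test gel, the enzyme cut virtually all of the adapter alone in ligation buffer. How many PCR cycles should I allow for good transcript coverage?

Before choosing cycles, put a column between heat inactivation and digestion. Your gel shows that free adapter is cut, but a finished, heated ligation behaves differently, and roughly nine in ten ligated hairpins are likely to stay shut. Additional cycles are unlikely to recover that lost complexity.

Keep your stem dU, which cleaves better than a loop dU. Dilute the cooled ligation to 50 µL with water, run it through an RNA Clean & Concentrator column, and collect it in 16 µL of water. Supplement that with 2 µL of 10× CutSmart and 2 µL of USER II (1 U/µL), and give it 15 minutes at 37°C. Use a second column to clear the adapter fragments, then titrate cycles on an aliquot.

Each column should cost around a tenth of your material, while most hairpins will now open. Trace samples may recover less well, so test recovery with a product-sized oligonucleotide. Also redo your gel with a defined-length cDNA mimic that has been ligated, heated and purified, comparing the intact ligated band with and without enzyme.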